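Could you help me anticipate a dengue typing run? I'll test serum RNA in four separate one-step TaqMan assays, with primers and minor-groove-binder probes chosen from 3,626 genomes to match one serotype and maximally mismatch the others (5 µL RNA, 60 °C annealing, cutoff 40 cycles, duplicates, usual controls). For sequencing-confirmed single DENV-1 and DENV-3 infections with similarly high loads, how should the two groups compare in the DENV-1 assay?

The important detail is the pairing of deliberately mismatched primers with minor-groove-binder probes. These probes are short, so even one or two mismatches markedly weaken binding at 60 °C.

DENV-1 and DENV-3 are relatively close relatives, so it is reasonable to ask whether a high DENV-3 load could register in the DENV-1 assay. For that to happen, both primers would have to extend on the wrong template and the probe would have to bind the product. The serotypes differ at roughly a quarter to a third of their nucleotides, and your sites were chosen from thousands of genomes to exploit those differences. Abundant template can partly overcome poor priming, but the product would still carry the mismatched probe site and give essentially no signal.

Expect a clean separation. The DENV-1 sera should give strong, early curves in both duplicates, roughly cycles 15 to 25 for high loads. The DENV-3 sera should remain negative through 40 cycles in the DENV-1 assay, while amplifying strongly in their own.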